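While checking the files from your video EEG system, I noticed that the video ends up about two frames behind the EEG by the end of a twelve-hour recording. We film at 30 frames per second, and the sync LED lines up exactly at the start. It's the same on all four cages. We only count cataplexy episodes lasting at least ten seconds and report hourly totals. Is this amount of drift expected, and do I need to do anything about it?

Yes, that much drift is expected, and you don't need to correct it. Two frames at 30 frames per second is about 67 milliseconds, which over twelve hours comes to roughly 1.5 parts per million. Video and EEG hardware usually keep time with separate clocks, and ordinary clock crystals can differ by tens of parts per million, so yours agree very well. Seeing the same offset on all four cages is what you'd expect if they share the same video and EEG clocks.

At its worst, the mismatch is less than 1% of your shortest episode, and smaller than the uncertainty in judging when a mouse collapses or recovers. Durations are affected even less, because the start and end of an episode shift together. Very rarely, an episode beginning right on the hour could fall into the neighboring bin, but that would leave the nightly total unchanged. Your existing recordings and scores can stand as they are.

It would only matter if you later wanted to measure something on the scale of a few frames, such as the delay between loss of neck muscle tone and visible collapse. For that, you could flash the sync LED at both ends of the recording and rescale the video timestamps linearly between the two flashes.

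For now, keep using the LED at the start, note in your methods that video and EEG agreed to within about 70 milliseconds over twelve hours, and carry on scoring.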